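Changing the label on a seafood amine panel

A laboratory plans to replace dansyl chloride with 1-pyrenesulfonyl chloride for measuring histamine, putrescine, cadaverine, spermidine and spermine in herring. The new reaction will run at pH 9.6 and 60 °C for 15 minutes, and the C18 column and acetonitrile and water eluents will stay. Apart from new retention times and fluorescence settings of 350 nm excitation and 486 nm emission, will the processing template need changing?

Yes. A template allowing five analyte peaks will meet seven, because histamine now gives three and the others one each. This resembles incomplete labelling, but all three widely spaced peaks have the doubly labelled mass.

To assign them, inject the amines singly, with histamine at two concentrations beside a reagent blank. Keep peaks that increase with histamine, are absent from the blank and show [M+H]+ at m/z 640–641.

If cadaverine has a trailing shoulder, suspect the last histamine peak. Adjust the gradient towards a resolution of at least 1.5.

For quantification, group the three areas in standards and samples. The grouped response is linear, though whether grouping improves on single-peak measurement is unsettled. Confirm linearity, repeatability of around 4% RSD, and similar area shares in standards and spiked herring.

If slopes differ in fish extract, 1,7-diaminoheptane will not remove the difference. Use standard addition and measure recovery, since the benefit for herring is uncertain.

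Rebuild the template with a summed histamine group, and retain single-peak integration for the other four.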